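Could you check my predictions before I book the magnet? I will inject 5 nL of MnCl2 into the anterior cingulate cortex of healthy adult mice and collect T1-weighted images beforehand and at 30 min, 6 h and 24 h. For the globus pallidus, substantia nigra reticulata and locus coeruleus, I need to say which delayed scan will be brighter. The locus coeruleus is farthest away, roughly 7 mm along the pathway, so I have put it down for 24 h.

Change the locus coeruleus to 6 h, and put the two nearer structures down for 24 h.

Divide path length by transport speed. At roughly 5 mm/h, a figure borrowed from optic nerve, 7 mm takes under two hours. Manganese can therefore arrive well before either delayed scan, and distance stops being a useful guide.

What matters afterward is supply minus clearance. Your small deposit will be nearly gone by 24 h, so direct targets should brighten early and then fade, even in the brainstem. The pallidum and nigra lie downstream of the heavily loaded striatum, which may keep feeding them after the cortex empties.

To test this, align and intensity-normalize the images and place bilateral regions about 0.3 mm wide. From mean intensity S, calculate 100 × (S(t)/S(30 min) − 1). Compare 6 h with 24 h in a mixed model with mouse as a random effect.

These directions rest on limited evidence, so confirm that your injection site fades. Also inspect the fourth ventricle and adjacent tissue for spillover before crediting early locus coeruleus signal to axons.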